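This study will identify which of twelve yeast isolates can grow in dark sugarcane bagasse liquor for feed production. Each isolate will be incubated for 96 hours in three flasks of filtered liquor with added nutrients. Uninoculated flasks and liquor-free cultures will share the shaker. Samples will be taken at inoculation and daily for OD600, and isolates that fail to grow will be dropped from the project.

Growth will be judged from cell OD, defined as whole-culture OD minus the OD of that sample's own supernatant. Every mixed sample will be read against water and centrifuged, and its clear supernatant will be read promptly at the same dilution and path length.

An uninoculated blank alone would miss any color the cells remove. Clostridium thermocellum can lighten poplar hydrolysate enough to give negative readings, and similar fading here could make a modest grower look flat. Whether these yeasts fade bagasse liquor is unknown. We will therefore process the uninoculated flasks identically, which also reveals precipitates, and estimate the bias as their supernatant OD minus each culture's supernatant OD. If the supernatants match throughout, the ordinary blank will suffice.

An isolate will pass when its cell OD rises above its starting value by more than replicate noise. Because the correction is unvalidated in this material, flat or borderline isolates will have their cells counted before being dropped. Liquor-free cultures will verify the inocula, and confirmed negatives will be reported as "no growth detected within 96 hours."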